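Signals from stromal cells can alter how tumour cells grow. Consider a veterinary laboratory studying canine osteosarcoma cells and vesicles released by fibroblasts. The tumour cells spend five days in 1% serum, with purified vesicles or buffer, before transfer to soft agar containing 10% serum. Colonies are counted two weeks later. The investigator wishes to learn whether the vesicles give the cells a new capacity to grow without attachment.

A colony count reflects the culture before harvest as well as the conditions in the gel. Days of reduced serum can suppress colony formation despite full serum in the agar. Against such a baseline, vesicles that merely maintain an existing capacity appear to create one. Using only a full-serum control has the opposite fault, since it can conceal a real vesicle effect.

The design therefore needs both controls. Buffer and vesicle cultures are kept in either 1% or 10% serum from seeding, harvested alike into 10%, and plated in triplicate at equal viable numbers. Efficiency is colonies divided by viable cells plated. The effect is vesicle efficiency minus buffer efficiency within each serum level, because ratios become unstable near zero.

The full-serum buffer wells establish whether the line and assay work. An increase at both levels supports a broader gain, while one confined to 1% may represent preservation or restoration.

How widely this suppression occurs is unknown. If untreated cells perform equally after both precultures in a pilot, the matched pair suffices.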